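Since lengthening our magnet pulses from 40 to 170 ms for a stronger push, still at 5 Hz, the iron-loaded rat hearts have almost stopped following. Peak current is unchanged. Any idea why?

Most likely you've left too little time between pulses. At 5 Hz each cycle lasts 200 ms, so the gap has shrunk from 160 ms to 30 ms, and the current takes part of that to decay. The field needs to be fully off for most of each cycle, probably so that the particles can loosen from the wall and strike it again. Yours now exert a nearly steady load. Mechanical pacing depends mainly on a fresh, rapid deformation, and a longer pulse adds no peak force at the same current.

Go back to 40 ms in the same heart, without adding iron. If capture returns promptly, you have your answer. You can then try 20 to 60 ms and use the shortest width that captures reliably, checking on a scope that the current reaches its peak and returns to zero. Accept some washout in the longer gaps, because even a modest holding current can nearly abolish capture too.

If capture doesn't return, check for heating, since going from 20% to 85% duty puts roughly four times as much heat into the coil. Let it cool, confirm that the heart is near 37 °C, and check that the iron is still gathered under the pole. Try a fresh preparation if the heart overheated.

For a stronger push, move the pole closer or raise the peak current within the coil's rating, keeping the pulses short.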